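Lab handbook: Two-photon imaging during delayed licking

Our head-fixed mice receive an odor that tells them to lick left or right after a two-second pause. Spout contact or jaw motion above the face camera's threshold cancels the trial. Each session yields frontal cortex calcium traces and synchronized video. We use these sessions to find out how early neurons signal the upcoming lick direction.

Try to predict lick direction from each mouse's video before interpreting early neural selectivity.

1. Extract jaw, nose and forepaw positions from accepted trials. These can still contain small directional movements whose commands or feedback resemble a choice signal.
2. Subtract positions measured before odor onset, because a later baseline can conceal the first twitch.
3. Run cross-validated linear discriminant analysis on odor and delay windows, one mouse at a time. Pooling could dilute one animal's habit.
4. Repeat with shuffled labels to establish what accuracy chance can produce.
5. Compare each body part's timing with the neural selectivity, allowing for the indicator's lag, since a single part may account for the effect.
6. Look for the same selectivity in mice with uninformative video, because these animals must carry any planning claim. Mark it as possibly movement-related in the others, as correlation alone cannot settle its cause.
7. State what the camera covered, since hidden tongue movements and muscle tension remain untested.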